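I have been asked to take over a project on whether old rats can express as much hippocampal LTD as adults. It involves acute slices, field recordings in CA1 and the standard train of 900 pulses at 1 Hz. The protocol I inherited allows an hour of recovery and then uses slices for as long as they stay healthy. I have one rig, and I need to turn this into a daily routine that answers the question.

Above all, I need to start each train about five to seven hours after dissection. The ability to express this LTD builds for hours in a slice, and old tissue lags behind. Even if I matched both ages at four hours, with perfect baselines, I could see half as much LTD in the old rats and mistake a delay for lost capacity.

So I will log dissection as zero and hold slices at 28–30°C in 2.5 mM calcium and 1.5 mM magnesium. Each gets at least ten minutes to settle at 25–28°C and ten minutes of baseline. My measure is the percentage fall in slope 30–40 minutes after the train. I can fit about two slices into a day, and I must balance their times across ages, since whichever group goes later gains an advantage.

That window comes from a single laboratory, so I will begin by plotting LTD against elapsed time and checking that both curves flatten. Nobody knows which interval best mirrors the intact brain. For any general claim about ageing, I will also collect and separately report three-to-five-hour data.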